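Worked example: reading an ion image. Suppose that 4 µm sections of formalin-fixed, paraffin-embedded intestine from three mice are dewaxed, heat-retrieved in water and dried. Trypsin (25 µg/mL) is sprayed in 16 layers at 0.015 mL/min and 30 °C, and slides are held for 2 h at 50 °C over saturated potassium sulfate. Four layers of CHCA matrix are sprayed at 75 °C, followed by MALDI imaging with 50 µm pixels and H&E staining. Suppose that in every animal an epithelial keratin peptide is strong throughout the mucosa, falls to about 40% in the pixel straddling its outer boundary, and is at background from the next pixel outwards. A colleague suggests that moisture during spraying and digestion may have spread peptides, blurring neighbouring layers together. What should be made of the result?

Your colleague's mechanism is reasonable, because digestion needs water and released peptides can move through a liquid film. In free water, a small peptide could diffuse roughly a millimetre or two in two hours, so condensation could easily blur intestinal layers. However, your slow, layered spray limits wetting, and saturated potassium sulfate holds the humidity at roughly 96%, which hydrates the section without encouraging droplets if the temperature is even. The hot matrix spray also dries quickly.

More usefully, your image tests the idea directly. Spreading sufficient to merge layers at this resolution would leave a tail of keratin signal over successive pixels outside the mucosa. You see one intermediate pixel followed by background. Even a perfectly sharp edge would give about 40% in a pixel that is roughly 40% covered by mucosa, so that value needs no migration to explain it. Any appreciable movement is confined to less than about one pixel.

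A tail could in principle be hidden by stronger ion suppression outside the mucosa. But suppression would have to erase a strong signal almost completely, immediately beyond the boundary, in all three animals. Nothing suggests that, and partial pixel coverage already accounts for the profile.

I would read the result as a keratin peptide that has stayed localized to the mucosa, with no meaningful blurring at 50 µm sampling. Movement over a few micrometres or a few tens of micrometres remains unresolved, and layers thinner than a pixel will still be mixed by sampling. Neither undermines the layer-level interpretation or calls for changing the preparation. Showing your colleague the intensity profile over the registered H&E image should make the point.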